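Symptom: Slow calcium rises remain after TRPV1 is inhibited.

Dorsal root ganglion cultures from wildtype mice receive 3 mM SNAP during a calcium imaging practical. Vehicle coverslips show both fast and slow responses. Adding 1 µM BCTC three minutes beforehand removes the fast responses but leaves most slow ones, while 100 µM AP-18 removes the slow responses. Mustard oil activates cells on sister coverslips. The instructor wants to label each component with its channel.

Label the fast component TRPV1 and the slow component TRPA1. Interpretation becomes difficult when TRPV1 is genetically deleted, which can silence TRPA1's SNAP response despite a working mustard oil control. These neurons are wildtype and were blocked for only minutes, so the ordinary reading stands and no rescue experiment is needed. Report amplitudes and responder percentages against vehicle as usual. Should the practical ever adopt knockouts, test them first, because that effect is lightly supported, varies among labs and does not extend to every agonist.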